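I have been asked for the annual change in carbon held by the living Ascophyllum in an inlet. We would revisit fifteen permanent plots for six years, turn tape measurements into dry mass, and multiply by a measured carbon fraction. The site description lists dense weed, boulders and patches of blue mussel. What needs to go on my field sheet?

The widest girth of an attached plant can include more than seaweed. Field experience suggests that mussels inflate it, and that pulling heavily fouled shoots apart breaks them. If I use length × maximum circumference², a 10% rise in girth becomes 21% more carbon with no growth at all.

That predictor is the best one for harvested plants, but I need readings I can repeat through heavy settlement. Basal girth is a workable choice, even though how much error it removes is unknown.

For plants over 10 cm, I'll record length and circumference around all shoots 2–3 cm above the holdfast, with steady tension and a note on fouling. Those of 2–10 cm get length only, and smaller ones get counted. Off-plot plants, measured, cleaned, dried and weighed, will give me log mass against log(length × basal circumference), or log length for the small class. Then I'll back-transform with a bias correction, total per square metre and apply the carbon fraction.

I'll accept the wider scatter and make length and basal girth compulsory columns from year one.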